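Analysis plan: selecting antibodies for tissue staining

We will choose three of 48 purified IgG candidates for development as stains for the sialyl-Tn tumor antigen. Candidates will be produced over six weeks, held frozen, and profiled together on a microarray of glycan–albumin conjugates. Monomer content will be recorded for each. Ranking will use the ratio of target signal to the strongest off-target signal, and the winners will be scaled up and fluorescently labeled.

The ranking depends on off-target signals belonging to intact antibody. Freezing in buffer alone can add a few strong ones without appreciably lowering monomer content, which would eliminate good candidates.

Sample protection. After brief acid elution and, where feasible, preparative size exclusion, we will measure concentration and profile an unfrozen reference. Before any freezing, 80 µL of antibody will receive 20 µL of 1 M trehalose, and concentrations will be corrected. We prefer trehalose to albumin because albumin interferes with labeling. Aliquots will be frozen rapidly, kept at −80 °C and thawed once.

Quality gate. Before calculating ratios, we will review dinitrophenylated albumin, Kdo trisaccharide and highly charged glycosaminoglycan spots. We will also flag signals that track charge, require one linker, or appear in an identically processed protein-binding control. Promising candidates with flags will be repurified or re-expressed, then ranked on the retest. Finalists will be confirmed independently.

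Limitation. Evidence for protection comes from short-term freezing of few antibodies, so we will check stored samples against their early profiles.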